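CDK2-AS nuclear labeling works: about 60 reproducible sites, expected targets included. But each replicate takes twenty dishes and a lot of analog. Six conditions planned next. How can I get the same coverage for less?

I'd shrink the labeling volume and multiplex the six conditions with TMT. Analog use depends on volume, while pooling lets every condition contribute signal toward identifying each peptide.

First, split one normal prep into portions equivalent to ten, five and two and a half dishes. Label each in roughly two pellet volumes with gentle mixing, keeping your current analog concentration and time. Use the leftover nuclei to test half and quarter analog concentrations by blot. Choose the smallest input that retains your expected targets and most of the 60 sites.

Capture each condition separately, then desalt, tag the released peptides and pool. Five to seven dishes per condition is a reasonable target, though the pilot should decide. An 18-plex holds six conditions in triplicate, but two plexes leave room for wild-type controls and a shared reference. A strongly labeled carrier at about five times one sample's input can help retain weak sites, though much more compromises quantification.

Scale the beads down too, and use low-bind tubes and StageTips, because surface losses matter more in small preps.

If TMT isn't routine for you, use label-free PRM on the 60 known sites, with your existing runs as the library. It is also the better choice if you don't need new sites. Either way, spike in a thiophosphorylated standard before capture to correct for recovery.

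If smaller preps still lose coverage and your line is a knock-in, kinase abundance may limit labeling. Test by blot whether expressing extra CDK2-AS raises the signal per dish, and confirm that it binds its cyclins. Excess kinase can label nonphysiological targets, so verify key changes at endogenous levels.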